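A test adjusted to a strong responder can leave a weaker one at background, turning a difference of degree into an apparent difference of kind. In cancer cells, a dose of CX-5461 that raises the stress protein p53 in complete medium can fail without glutamine. The pathway looks blocked, yet a higher dose can restore the response. Why these cells need more is unknown.

**Worked case**

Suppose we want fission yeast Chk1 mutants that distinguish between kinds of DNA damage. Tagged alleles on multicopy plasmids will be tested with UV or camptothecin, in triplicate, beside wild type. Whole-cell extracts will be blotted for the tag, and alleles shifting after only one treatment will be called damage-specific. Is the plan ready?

Wild type, like the well-fed cells, sets a standard that an impaired mutant may miss. With multicopy expression the shifted fraction is already small. A weak allele could fall just above detection with one agent and just below with the other, creating false specificity. Here, however, it is detection that needs strengthening, rather than the dose.

The plan needs a follow-up, since no blank shift lane proves that Chk1 is unphosphorylated. Immunoprecipitate each apparent negative and its untreated partner from 10 mg of extract, then blot for phospho-S345 and the tag. Accept a negative only when the induced band is absent, recovery is comparable to a responding wild type, and S345A and vector controls are blank.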